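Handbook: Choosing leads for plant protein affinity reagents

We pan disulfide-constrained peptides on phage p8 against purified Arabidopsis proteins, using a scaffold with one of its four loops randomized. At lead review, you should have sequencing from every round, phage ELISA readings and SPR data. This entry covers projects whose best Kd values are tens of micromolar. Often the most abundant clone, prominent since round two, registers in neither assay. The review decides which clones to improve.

1. Advance the early, dominant clone provisionally beside your best confirmed binder. Avidity can enrich binding below both assays' limits, so requiring a signal may discard your best parent.
2. Compete its phage against a confirmed peptide, since inhibition suggests overlapping sites.
3. Pan single-position NNK variants, sparing cysteines, with and without target. Supporting evidence for this rescue is thin, so drop clones whose recovery and preferences ignore the target.
4. Randomize each untouched loop separately on p8, fixing the original loop, to seek additional contacts.
5. Move only improved clones to p3, because monovalent display loses weak binders.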